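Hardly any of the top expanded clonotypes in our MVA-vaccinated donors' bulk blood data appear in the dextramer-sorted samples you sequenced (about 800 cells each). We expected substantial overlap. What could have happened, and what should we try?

Most likely, the big expansions recognize something other than your dextramer epitope. MVA encodes well over 100 proteins, and vector responses often dwarf the insert response, so expansion in bulk blood doesn't show that a clone recognizes the insert. A class I dextramer captures one epitope on one HLA allele and misses CD4 cells altogether.

The quickest check is to reverse the comparison: find the sorted clonotypes in your pre- and postvaccination bulk data.

1. If they rise but rank low, the sort worked and the epitope is subdominant. To assign the top clones, stimulate PBMCs for 18 to 24 hours with insert peptides or, separately, autologous cells infected with empty MVA, then sequence the CD137-positive cells.

2. If almost none match, suspect processing or sample identity. Reanalyze both datasets identically, matching on beta CDR3 amino acids and V gene, and confirm donors and visits. Rare clones may also fall below bulk detection.

3. If they are mostly singletons or stay flat, the sort may be largely background. Check the HLA type, spin the dextramer, and include a dump channel and an irrelevant control. Using two colors improves specificity, while 50 nM dasatinib for 30 minutes beforehand helps recover weak binders.

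Sequencing more cells is unlikely to help, since 800 should catch nearly any clone above 0.5% of the sorted population. If doubt remains, express five to ten paired TCRs from the top expansions and test them against empty MVA and insert.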